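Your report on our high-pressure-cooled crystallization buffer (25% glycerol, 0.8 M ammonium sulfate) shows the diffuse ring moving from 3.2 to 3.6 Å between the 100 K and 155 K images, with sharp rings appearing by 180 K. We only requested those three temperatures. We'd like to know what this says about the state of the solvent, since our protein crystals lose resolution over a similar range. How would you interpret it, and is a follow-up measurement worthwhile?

The solvent changed from a dense to a more open amorphous state between 100 and 155 K, then crystallized by 180 K. Your glycerol content probably still allows a true high-density to low-density transition, but with the added salt treat that as provisional, since a solute-rich glass can give a similar shift by simply relaxing. Either way the solvent expands, which can disorder a protein lattice before any ice rings appear. Expansion or crystallization could explain your resolution loss, although three images cannot locate the changes, and solvent inside crystals may behave differently from bulk buffer.

A follow-up is worthwhile if you need to work above 100 K or want to identify the cause:

- First, have the existing 180 K rings indexed. Spacings near 3.67, 2.25 and 1.92 Å indicate cubic-like ice, while additional rings at 3.44 and 2.67 Å indicate hexagonal ice. Unmatched rings could be salt.
- Warm fresh buffer from 100 to 190 K in 5 K steps (2 K through the shift) with consistent holds of about five minutes. Coexisting rings support a true transition, while smooth drift favors relaxation. Broad rings can mimic drift and the composition limit varies between labs, so before naming the mechanism, check by calorimetry whether the two states have distinct glass transitions.
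- Repeat with two or three crystals at low dose, tracking ring position, unit cell, mosaicity and resolution. Keep one at 100 K as a radiation damage control.

Loss that follows the ring shift implicates expansion, whereas loss that begins with the sharp rings implicates ice growth, which more glycerol may delay. If you only need good structures, skip the follow-up, collect at 100 K or below, and avoid annealing or warming during transfers, because recooling will not restore the dense state.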